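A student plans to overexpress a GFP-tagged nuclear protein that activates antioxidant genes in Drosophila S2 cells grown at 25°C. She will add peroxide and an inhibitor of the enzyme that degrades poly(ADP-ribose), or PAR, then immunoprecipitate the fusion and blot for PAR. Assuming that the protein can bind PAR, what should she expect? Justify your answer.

Model answer: The bait acts upstream of its own ligand. Increasing such a protein may weaken the stimulus for making that ligand, leaving little to recover. Here, stronger antioxidant defenses could mean less DNA damage and less PAR, so she may see a blank lane and wrongly dismiss a binder.

Human CHD6 sets the precedent, since its overexpression suppresses peroxide-induced PAR even when degradation is blocked. Whether the fly protein does so must be measured. She should first compare total PAR in fusion and GFP-only cells, with inhibitor present, before and after peroxide. If induction survives, she can immunoprecipitate. If it collapses, she should incubate 2 mg of extract with 5 µL of biotin-PAR streptavidin beads for two hours at 4°C and blot for GFP. The fusion and a known binder should appear on PAR beads only, while GFP alone should bind neither these nor biotin-only beads.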